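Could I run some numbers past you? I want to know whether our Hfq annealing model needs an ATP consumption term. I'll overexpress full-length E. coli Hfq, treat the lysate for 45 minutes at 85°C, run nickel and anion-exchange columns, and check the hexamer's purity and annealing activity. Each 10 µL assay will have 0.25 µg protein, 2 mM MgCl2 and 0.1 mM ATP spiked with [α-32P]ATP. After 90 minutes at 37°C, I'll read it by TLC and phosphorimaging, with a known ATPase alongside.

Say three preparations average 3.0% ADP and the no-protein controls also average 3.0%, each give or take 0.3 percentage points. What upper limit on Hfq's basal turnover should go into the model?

Let's put everything into picomoles. Ten microlitres of 0.1 mM ATP contains 1,000 pmol, so one percentage point of ADP is 10 pmol. With a hexamer of about 67 kDa, 0.25 µg gives us 3.7 pmol. One percentage point over 90 minutes therefore corresponds to 0.03 ATP per hexamer per minute.

Our net signal is zero, and the limit comes from the uncertainty in that difference. If 0.3 is the standard deviation and we have three controls too, the standard error of the difference is about 0.25 points. A 95% bound is roughly 0.5 to 0.7 points, depending on whether we take it as one-sided or two-sided. That is at most about 7 pmol ADP, or fewer than two turnovers per hexamer in the whole incubation.

Could 85°C have destroyed a real ATPase activity? It would have to do so while sparing both the hexamer and its annealing function. Hfq's Sm core is exceptionally heat-stable, and its tails are already disordered, so that is unlikely. Heating mainly removes contaminating ATPases. We are also measuring the very protein that anneals RNA, which is the one our model describes.

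Could 0.1 mM ATP be subsaturating? It could, so our bound applies at that concentration. If the Km were 1 mM, for example, the bound on saturated turnover would be about elevenfold higher, roughly 0.2 per minute, which is still very slow. We would only need to repeat the assay at millimolar ATP if that difference mattered to the model.

Provided the known ATPase gives its expected signal, we can use an upper limit of about 0.02 ATP per hexamer per minute, or 3 × 10⁻⁴ per second, under these conditions. That is about 0.003 per subunit per minute. We can set basal ATP consumption to zero and use this ceiling for sensitivity analysis, bearing in mind that an assay without added RNA does not test RNA-stimulated hydrolysis.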